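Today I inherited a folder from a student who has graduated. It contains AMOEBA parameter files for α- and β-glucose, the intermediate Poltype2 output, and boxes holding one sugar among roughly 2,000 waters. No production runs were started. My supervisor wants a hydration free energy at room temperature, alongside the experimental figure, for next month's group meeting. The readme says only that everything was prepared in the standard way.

I could launch these as they are, but "standard" probably means the hydroxyl oxygen quadrupoles were taken down to 60–70%. That convention comes from small alcohols. Applied to glucose, it blunts the lone pairs on every hydroxyl, and I would expect around −20 or −21 kcal/mol against the commonly quoted −25.5. Longer sampling cannot repair that.

So my first job is to line up the final quadrupoles with the unscaled ones. If the ratio is 0.7, I divide all components on those oxygens by 0.7, and likewise for 0.6. I introduce no hydrogen scaling.

Then I run three replicates per anomer. Hydration is the free energy of removing electrostatics in vacuum, minus those of removing electrostatics and van der Waals interactions in water. I will report a 36:64 α:β average.

My slide should admit that the experimental figure is uncertain, so I will also check for finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. I will mark the files for dilute use, because restoring the quadrupoles makes concentrated solutions even more sluggish.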